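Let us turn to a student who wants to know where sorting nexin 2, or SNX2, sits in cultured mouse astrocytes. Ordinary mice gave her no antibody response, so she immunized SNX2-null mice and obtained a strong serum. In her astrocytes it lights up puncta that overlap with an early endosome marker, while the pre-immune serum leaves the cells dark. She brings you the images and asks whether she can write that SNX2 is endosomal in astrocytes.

So far, she can write only that her serum labels endosomes. SNX2 has a close paralog, SNX1, which lives there too. You might object that the immunized mice still made SNX1 and should have tolerated it. But tolerance can fail, and a knockout animal can make antibodies that bind relatives it still expresses. Those antibodies arise during immunization, so the pre-immune control misses them.

Now ask whether her astrocytes contain much SNX2. In a simple linear model, the target's share of the signal is T/(T + rP), where T and P are the target and paralog abundances and r is the relative reactivity toward the paralog. Let T fall toward zero, and even weak cross-reactivity supplies the whole picture.

Her first and most important step, then, is to blot these very astrocytes beside a tissue rich in SNX2, probing for each family member. Expression in another species, tissue or age will not do. To compare amounts, she runs purified standards on every blot, starting with 2–8 ng beside 25 µg of lysate and adjusting to bracket her signals.

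Second, she assigns the bands in a tissue expressing both proteins. The SNX2 band should vanish in the SNX2 knockout. A band that survives there, weakens in an SNX1 heterozygote and vanishes in the SNX1 knockout is SNX1.

Third, she stains wild-type, SNX2-null and SNX1-null astrocytes identically, or uses verified knockdowns. Whatever persists without SNX2 is something else, and its loss on removing SNX1 identifies it. Do not skip this, because the evidence that tolerance fails is thin and comes from blots, which cannot predict staining in fixed cells.

Finally, if the serum cross-reacts, she can adsorb it against purified SNX1 and revalidate it. If SNX2 is undetectable, she has not proved it absent, but she should move to cells that clearly express it.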